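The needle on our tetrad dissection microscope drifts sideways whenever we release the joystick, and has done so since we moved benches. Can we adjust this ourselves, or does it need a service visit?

You can probably fix this yourselves. After a move, the likeliest causes are a tilted bench, something knocked loose or slack joystick tension. Work through these in order, testing over a spare plate:

1. Check the bench and stage with a spirit level in both directions, and correct any tilt or rocking.
2. Make sure any transport locks are released and no cable or tubing pulls on the manipulator.
3. Gently tighten the manipulator mount, needle holder and needle clamp. Remove the needle first if you can, as it breaks easily.
4. Increase the joystick friction, usually set by a collar or screws at the ball joint. Find it in the manual, mark the starting position and go an eighth of a turn at a time until the stick stays put but moves smoothly.

Watch the joystick as you let go. If it moves with the needle, suspect friction or leveling. If only the needle moves, suspect the holder or mount. If the cells slide across the view, it's the stage or plate holder.

Book a service if drift persists, you feel grinding or play, or a hydraulic model shows leaks or bubbles. Avoid oiling anything, since the damping grease helps hold position, and send the manufacturer a short video first, which may save the visit.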